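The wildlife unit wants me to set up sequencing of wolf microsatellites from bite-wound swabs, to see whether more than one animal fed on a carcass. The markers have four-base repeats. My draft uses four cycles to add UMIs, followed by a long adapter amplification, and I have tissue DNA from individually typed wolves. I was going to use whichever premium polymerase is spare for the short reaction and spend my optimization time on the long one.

I should reverse those priorities. Slippage products can mimic a second wolf, and the tagging enzyme can influence them more than the adapter enzyme, even before consensus. Proofreading plus a binding domain guarantees nothing: SuperFi II may stutter twice as much as Phusion Hot Start II, and collapsing families preserves that ratio.

I will start with Phusion, but the gap may differ for wolf loci. Using the same typed tissues, I will vary only the tagging enzyme and its buffer, then compare each marker's one-repeat-short reads as a fraction of assigned reads, both raw and collapsed.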